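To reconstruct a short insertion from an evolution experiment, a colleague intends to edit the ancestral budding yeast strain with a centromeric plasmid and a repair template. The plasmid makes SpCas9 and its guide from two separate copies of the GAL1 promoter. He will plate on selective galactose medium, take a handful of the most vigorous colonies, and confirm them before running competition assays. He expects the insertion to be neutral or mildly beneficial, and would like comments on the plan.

Most people would reach for the vigorous colonies, especially when the mutation is supposed to help. With this plasmid, that choice will give him mostly unedited ancestors. Its two GAL1 promoters recombine, cutting out the Cas9 cassette while the plasmid remains selectable, and just one or so in twenty large colonies carries the edit. The small colonies are where the insertions are, at up to nine in ten when the guide is good.

He should therefore leave the plates long enough for small colonies to appear, patch several onto the same medium, amplify across the target, and sequence those that test positive. Confirmation is still needed, since a weak guide can produce few or no edits even among small colonies.

He should also avoid reading their size as a fitness cost of the insertion. Clones with a harmless edit return to normal growth when the plasmid is lost.

I would approve the plan once it specifies small colonies, with competition assays run on confirmed clones that have lost the plasmid.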